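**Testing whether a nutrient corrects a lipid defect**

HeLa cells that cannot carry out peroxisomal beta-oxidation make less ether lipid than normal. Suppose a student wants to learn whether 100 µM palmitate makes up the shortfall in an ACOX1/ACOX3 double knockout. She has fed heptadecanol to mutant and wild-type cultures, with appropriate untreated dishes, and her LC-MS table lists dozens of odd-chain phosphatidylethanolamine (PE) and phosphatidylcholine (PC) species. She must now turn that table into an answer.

The most consequential choice is to analyze the two head groups apart. In such mutants, palmitate restores labeling of ether PE almost completely, yet ether PC does not respond. In wild type, it cuts ether PC labeling markedly and ether PE only a little. Following PC therefore conceals the rescue. Adding the classes mutes the mutant's fold increase and closes part of the gap merely by pulling wild type down. The mechanism is uncertain, although palmitoyl diacyl PC may crowd out other PC species.

1. Pair cultures labeled for 24 hours with 40 µM heptadecanol with vehicle cultures in every condition.
2. Select PE(O-39:7) as the main indicator and PC(O-37:4) as a separate, supporting one.
3. Establish that both give strong signals that build over time. Replacements can come from the O-37:4, O-37:5, O-39:6 and O-39:7 products. Disregard odd-chain diacyl species, whose formation is independent of peroxisomes.
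4. Using PE(14:0/14:0) and PC(14:0/14:0), find abundance = (marker area / class standard area) × standard amount / mg protein, in arbitrary units.
5. Find synthesis = labeled abundance − unlabeled abundance.
6. Read rescue from the mutant's gain in PE synthesis, and place the level reached beside both unsupplemented and palmitate-fed wild type.

Several controls secure the interpretation. The remaining labeled ether PEs should behave like the marker. Synthesis should nearly vanish without AGPS or PEX1, and rescue should fail when all peroxisomal ABCD transporters are absent. Replacing the label with 20 µM batyl alcohol and measuring PE(O-40:7) and PC(O-40:6) tests the endoplasmic reticulum steps.

The assay records net incorporation. Because heptadecanol enters after FAR1, defects in fatty alcohol supply go unseen, and FAR1 knockouts make poor negative controls. The split between classes is documented only for HeLa cells at a single dose and time, so measure both afresh whenever the cells or fatty acid change.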